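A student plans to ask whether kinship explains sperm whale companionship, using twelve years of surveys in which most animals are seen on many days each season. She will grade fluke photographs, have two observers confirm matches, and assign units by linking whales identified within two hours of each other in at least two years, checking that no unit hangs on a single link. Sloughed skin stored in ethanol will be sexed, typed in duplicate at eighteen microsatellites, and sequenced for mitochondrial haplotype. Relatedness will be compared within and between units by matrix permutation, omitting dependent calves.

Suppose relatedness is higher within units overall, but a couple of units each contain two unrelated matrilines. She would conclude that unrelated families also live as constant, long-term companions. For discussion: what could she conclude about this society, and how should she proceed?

Her conclusion depends on both the families being unrelated and their companionship being constant. The genetic half looks reasonably secure. Duplicate typing at eighteen microsatellites limits errors and exposes repeat samples from one whale, while different mitochondrial haplotypes establish separate maternal lines. Distant or paternal kinship could remain, so unrelated should mean not closely related. Omitting dependent calves removes an obvious source of inflated relatedness, and graded photographs with confirmed matches make misidentification an unlikely explanation.

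Constancy is harder to establish. Sperm whale units commonly join other units for hours or days, and some have preferred partners. When most animals are seen on many days each season for twelve years, two separate families have ample opportunity to be photographed within two hours of each other in two different years. That rule might be demanding in a sparsely surveyed population, but here it gives the same link to whales that met twice and whales that are always together.

Checking that no unit hangs on a single link does not solve this. When two families meet, many pairs are recorded at once, so two encounters can create a whole web of links. The permutation test does not help either, because merged units still contain enough relatives to raise average relatedness. A couple of units with two unrelated matrilines is therefore just what occasional meetings could produce, although real mixed units are also plausible.

She can conclude with fair confidence that kinship helps structure association, but claiming constant companionship between unrelated families carries a substantial risk of mistaking visitors for members. I would add one analysis using her existing sightings: calculate, season by season, the proportion of sighting days that pairs spend together, comparing pairs across the two matrilines with pairs within each. If association across matrilines stays near the within-family level over years, her conclusion is supported. If the families are often seen apart, she should describe separate units that sometimes associate.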